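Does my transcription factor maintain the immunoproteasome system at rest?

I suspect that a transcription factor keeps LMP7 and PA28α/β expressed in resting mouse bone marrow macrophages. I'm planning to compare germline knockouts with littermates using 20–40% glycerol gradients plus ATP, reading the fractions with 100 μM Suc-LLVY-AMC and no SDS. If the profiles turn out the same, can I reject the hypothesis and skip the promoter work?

No. Your factor could be essential for PA28 expression and still give you matching profiles. Constitutive PA28α/β knockouts retain almost normal cleavage in this assay, however strongly PA28 stimulates isolated 20S.

Matching profiles wouldn't settle LMP7 either. Its removal does lower activity on these gradients, while cores and their regulators remain about as abundant. However, labs don't all see the same effect. Activity can be unchanged in whole lysates of LDLR-deficient macrophages and much higher in purified knockout cores, and the discrepancy remains unexplained. You'll need to find out what happens at your bench.

1. Differentiate four groups together: your mutant, wild-type littermates, PA28α/β knockouts and LMP7 knockouts. Keep them all unstimulated.

2. Immunoblot every group for PA28 and LMP7, normalizing unsaturated signals to total protein. This matters most, because your hypothesis concerns how much of each protein the cells maintain.

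3. With the controls confirmed by blot, run equal protein through the gradient procedure you intend to use. Repeat on independently grown cultures so that you can distinguish a shift from ordinary variation.

4. Run native gels and detect α4 for the core, Rpt6 for the 19S cap, and PA28β. These address core abundance and PA28 docking, which your two lysate blots cannot. A successful gel separates unbound PA28 from PA28 comigrating with α4. Look for 19S-20S-PA28 hybrids very near 19S-20S, and disregard PA28β bands that also appear in the PA28 knockout.

5. Judge the activity assay for one protein at a time. If the corresponding knockout overlaps wild type, use only the blot. If it reliably departs in either direction, you can screen with cleavage and verify by blot.

Go ahead with the promoter work for whichever protein is reproducibly reduced in your mutant. If both are preserved on the blots, conclude that the factor isn't required to maintain their resting levels in these cells.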